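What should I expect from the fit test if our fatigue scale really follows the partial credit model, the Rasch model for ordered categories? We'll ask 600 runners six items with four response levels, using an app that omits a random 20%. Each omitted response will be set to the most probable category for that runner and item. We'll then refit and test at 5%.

Your procedure replaces a whole distribution of possible responses with its peak. Wherever that is done, the less common outcomes vanish from the filled cells, leaving patterns that the model would rarely generate. A runner's leading category might have a probability of only 40%, yet you would select it every time. I would therefore suspect rejection well above 5%, making a sound scale look defective.

On short yes/no scales with this share of completely random gaps, likeliest-answer filling can reject a true model more often than not, because the distortion survives refitting. That rate may not carry over to four categories. Measure yours by simulating from the fitted model, deleting 20% and repeating every step. Alongside it, try fitting only observed responses by marginal maximum likelihood, and drawing categories from their fitted probabilities. Both should come nearer 5%, and if they do, use the observed responses for your report.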